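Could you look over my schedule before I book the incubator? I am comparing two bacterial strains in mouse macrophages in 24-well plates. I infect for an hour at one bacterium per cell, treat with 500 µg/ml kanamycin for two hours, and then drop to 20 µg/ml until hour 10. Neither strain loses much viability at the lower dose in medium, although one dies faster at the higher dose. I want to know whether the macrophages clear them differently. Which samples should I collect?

Switch to antibiotic-free medium at hour 3, and collect supernatants as well as lysates. Macrophages drink in kanamycin, and a dose that barely kills in medium can still reduce intracellular counts over seven hours. Your more susceptible strain could look easier to clear for that reason alone. No safe maintenance dose or correction factor has been established.

1. Confirm that your initial dose is the lowest that completely kills both strains within two hours.
2. After the kill, rinse each well three times with 1 ml of warm drug-free medium, then lyse and plate the baseline wells.
3. Feed the others 500 µl of complete medium, omitting penicillin and streptomycin too.
4. Plate supernatants at hours 3, 6, 8 and 10.
5. At hour 10, check the monolayer, wash, lyse and plate. Divide the final count by the baseline count.

Bacteria in each well's supernatant should be few compared with those in its lysate. If they are plentiful, improve the kill and rinses, change the medium periodically, or finish sooner.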